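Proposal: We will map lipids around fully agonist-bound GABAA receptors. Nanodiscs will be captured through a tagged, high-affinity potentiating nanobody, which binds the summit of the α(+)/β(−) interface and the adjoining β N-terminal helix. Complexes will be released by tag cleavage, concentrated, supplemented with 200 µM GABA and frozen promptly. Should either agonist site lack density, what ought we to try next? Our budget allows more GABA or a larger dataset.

Review: The purification handle is also a conformational effector, and it is attached well before the ligand is offered. An effector that favours enclosed binding sites can close them prematurely. Filling then depends on how often they reopen, so the concentration that ordinarily saturates them may fall short in the time allowed.

In this scheme the capture nanobody remains bound throughout. Its contact with β probably tilts that subunit and closes loop C on the side facing away from it. A larger dataset might merely sharpen an empty pocket, and extra GABA is no sure cure. Worse, the activated-looking backbone could persuade you to assign the lipids to a doubly occupied state that you had not made.

The contingency should state that a potentiator bound before agonist can apparently seal the contacted subunit's pocket while it is empty, even from a remote epitope. As this rests on one nanobody, frame it as something to test. First establish, without imposing symmetry, whether the missing density belongs to the contacted β subunit and whether nearby side chains are well resolved. Then repeat the preparation with 200 µM GABA added before capture and retained in every later buffer, recording incubation times. If early closure is responsible, the second GABA should appear. If it does not, examine competition, negative cooperativity and local resolution.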